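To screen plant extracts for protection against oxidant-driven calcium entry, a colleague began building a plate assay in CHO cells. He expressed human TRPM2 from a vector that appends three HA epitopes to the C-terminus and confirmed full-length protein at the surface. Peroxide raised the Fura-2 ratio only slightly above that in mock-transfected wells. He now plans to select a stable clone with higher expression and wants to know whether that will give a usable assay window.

The construct needs attention before he selects clones. A C-terminal triple HA tag leaves human TRPM2 almost unresponsive to H2O2 and greatly weakens its ADP-ribose currents. The protein still arrives at the membrane, so his blot offers no assurance that it opens. Selecting for expression would mainly give him more of an impaired channel.

He should use mutagenesis to place a stop codon directly after the first HA copy, then confirm by sequencing that the other two lie beyond it. This largely restores channel function.

Next he should compare the shortened construct, untagged TRPM2 and mock transfection on one plate, using 10 mM H2O2 as an initial functional check. Patching at 0.2 and 0.6 mM ADP-ribose, with pipette calcium held constant, will let him compare peak current per unit capacitance too.

These controls matter because evidence for the rescue is limited, and behavior in HEK-293 cells may not carry over exactly to CHO cells. Once the response approaches that of the untagged channel, he can choose clones and adjust the peroxide dose for screening.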